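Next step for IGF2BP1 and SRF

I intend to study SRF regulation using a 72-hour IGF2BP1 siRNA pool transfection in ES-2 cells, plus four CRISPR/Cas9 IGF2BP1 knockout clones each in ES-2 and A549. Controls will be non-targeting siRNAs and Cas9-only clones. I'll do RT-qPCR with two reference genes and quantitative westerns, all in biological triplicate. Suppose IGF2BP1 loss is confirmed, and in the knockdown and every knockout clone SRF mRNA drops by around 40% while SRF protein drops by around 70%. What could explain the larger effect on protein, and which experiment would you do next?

With 60% of the mRNA supporting 30% of the protein, you have about half as much SRF protein per transcript. That points to reduced translation or faster protein turnover on top of the mRNA loss.

Off-target effects are worth considering, but the siRNAs and guides would have to hit unintended genes that produce the same SRF pattern through different mechanisms, across two cell lines and every clone. That is very unlikely. A nonlinear western could exaggerate the gap, but it would need a twofold distortion, which is unlikely if your quantitative blots are within their linear range.

My leading explanation is that IGF2BP1 binds the SRF 3′ UTR and shields it from microRNAs, so losing it both accelerates mRNA decay and represses translation. Faster SRF protein degradation, as an indirect effect, is the main alternative.

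I would next run polysome profiles in control and depleted ES-2 cells, measuring the fraction of SRF mRNA across the gradient alongside an unaffected transcript. A selective shift towards lighter fractions would support reduced translation, which you could then map with SRF 3′ UTR reporters, measuring both reporter RNA and protein. If the distribution is unchanged, measure SRF protein half-life by pulse-chase.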